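The Pitx3-eGFP reporter is used to collect dopamine neurons from mouse midbrain. It also lights up neurons with little or no dopamine machinery, so pooled RNA from sorted cells lends dopamine neurons the transcripts of their neighbours.

Likewise, the marker Eagle classically identifies four neural stem cells per half-segment in fly embryos. The thorax has a fifth, easily mistaken for one of the four. Both labels reach further than their reputations suggest.

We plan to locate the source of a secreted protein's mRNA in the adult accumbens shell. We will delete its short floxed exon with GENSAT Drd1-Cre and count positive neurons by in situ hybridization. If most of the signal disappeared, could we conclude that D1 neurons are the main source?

The inference equates everything a driver affects with one cell type, which then gets credit for any others affected. Here D2 neurons correspond to the overlooked cells, and their contribution would be assigned to D1.

The conclusion is unsafe. This driver can eliminate a floxed transcript from most shell D2 neurons too, perhaps through recombination during development, although evidence is limited to one gene. Co-label Drd1 and Drd2, and identify the source in Cre-negative mice. Then measure each population's loss against those animals. Include germline-null sections as the baseline, because roughly a fifth of cells can score positive even when the targeted exon is gone.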